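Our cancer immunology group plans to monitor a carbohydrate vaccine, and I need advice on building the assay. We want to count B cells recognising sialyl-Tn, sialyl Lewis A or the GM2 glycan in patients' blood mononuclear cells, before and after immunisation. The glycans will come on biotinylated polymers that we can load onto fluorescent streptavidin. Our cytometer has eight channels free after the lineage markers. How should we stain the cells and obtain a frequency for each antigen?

All three glycans carry sialic acid, so check for binding outside the B cell receptor. With sialylated group B Streptococcus multimers, many human blood B cells bind several serotypes despite lineage gating and two-colour labelling. Siglecs, especially Siglec-9, are partly responsible, and blocking Siglec-9 reduces that population. For your polymers this is a risk to test, and the same remedy may not apply.

1. Allocate a separate pair of fluorochromes to each glycan, using six channels.
2. Take one sample with plenty of cells, preferably from after immunisation. Apply Fc block, then viability and surface stains.
3. Divide it equally into three tubes. Leave one unblocked, add 10 µg/mL isotype control to another, and add 10 µg/mL anti-Siglec-9 (R&D Systems MAB1139-100) to the last, all in FACS buffer.
4. Add the probes identically to each tube. The streptococcal conditions, 2.5 µg/mL for 30 minutes on ice, are a starting point for titration. Wash and acquire.
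5. Among live, single B cells, count those positive for both of one glycan's colours and negative for the other four. Divide by total B cells. Simply accepting double-positives would credit any multi-glycan cell to several antigens.
6. Record multi-glycan cells separately and compare them across tubes. If only anti-Siglec-9 lowers them, that supports a role for Siglec-9. If isotype lowers them equally, suspect a non-specific antibody effect. If nothing lowers them, other Siglecs, another source such as a shared epitope, or an ineffective block are all possible.
7. Compare the single-glycan frequencies too. If these stay level while multi-glycan cells fall, the block adds little to your gate, though this doesn't prove the counted cells are specific.

Use the exact-pair gate throughout. If anti-Siglec-9 reduces multi-glycan binding beyond the isotype, include it for every patient and visit. Otherwise, proceed with the gate alone and report multi-glycan cells separately.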